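Selenium analysis of phytoplankton extracts is supposed to reveal which forms the cells hold within them. After ordinary saline washes, however, selenite stuck to the exterior enters the extract and swells the internal figure. Analysts therefore wash repeatedly with phosphate and look for selenite to level off while organic forms hold steady.

Selecting antibody-like proteins on cultured cells has a related weakness. Clones that grip the surrounding matrix are collected as though they bound the cells, unless they are first removed on matrix alone. In both methods, the harvest includes more than the compartment named in the result.

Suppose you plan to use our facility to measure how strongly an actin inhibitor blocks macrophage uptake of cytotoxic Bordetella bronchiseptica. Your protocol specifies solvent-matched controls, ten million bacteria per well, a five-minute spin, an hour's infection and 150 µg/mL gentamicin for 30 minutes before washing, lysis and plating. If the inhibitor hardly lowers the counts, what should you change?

This protocol also harvests everything and attributes it to one compartment, so external leftovers will read as contents. Attached, living bacteria resemble the surface selenite and the matrix binders. Blocking engulfment need not remove them, and an effective inhibitor could appear useless. Extra rinsing won't be enough, so they must be killed.

We advise adjusting gentamicin before adjusting the inhibitor. A 30-minute exposure can require about 1 mg/mL for this species, against the usual 100 µg/mL for enteric bacteria, and genuine recovery can be merely 0.01%. The evidence for that dose is narrow, so challenge your entire inoculum in cell-free medium with 0.25, 0.5, 1 and 2 mg/mL. Remove the drug, plate whole samples, and use the lowest concentration that consistently gives no growth. Then infect without the spin, which hastens necrosis and exposes internal bacteria to the antibiotic.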